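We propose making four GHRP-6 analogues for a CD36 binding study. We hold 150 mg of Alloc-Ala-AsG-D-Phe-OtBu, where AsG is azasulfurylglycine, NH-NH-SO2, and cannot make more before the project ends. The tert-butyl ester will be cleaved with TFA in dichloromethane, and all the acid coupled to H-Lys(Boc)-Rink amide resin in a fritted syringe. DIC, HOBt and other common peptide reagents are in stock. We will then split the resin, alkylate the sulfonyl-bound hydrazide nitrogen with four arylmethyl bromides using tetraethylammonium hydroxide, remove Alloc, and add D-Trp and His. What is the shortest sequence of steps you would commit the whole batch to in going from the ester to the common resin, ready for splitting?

All four analogues will descend from one activation of one batch, so a failure there would leave me with nothing to compare. The ester cleavage worries me little, since Alloc and the sulfamide should tolerate TFA, and the acid will be evaporated before anything meets the Rink linker or Lys(Boc). Epimerization also seems secondary, because the D-Phe nitrogen carries a sulfonyl group and cannot form the usual oxazolone.

What else separates this fragment from an ordinary tripeptide acid? Its sulfonyl-bound hydrazide NH is acidic and readily becomes nucleophilic, which is exactly why I can alkylate it later. Counting from that nitrogen through sulfur, the D-Phe nitrogen and the alpha carbon to the activated carbonyl, I get five atoms. Closure to a sulfahydantoin could thus outrun attack by an amine buried in a bead. DIC with HOBt avoids strong base, but still generates an active ester beside that nitrogen, and the resin amine is itself a base. I cannot count on the ring reopening productively, or compensate with excess fragment.

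Alkylating first would block closure, but would sacrifice the common resin and require four small fragment couplings. I want a temporary group on that same nitrogen. Boc would leave with the ester, whereas Fmoc should survive TFA and coupling, then come off with piperidine while Alloc and Lys(Boc) remain. The acidity that directs alkylation should also favor protection there. That costs some material, but unreacted ester is recoverable.

I would commit to four steps: Fmoc-protect the sulfonyl-bound hydrazide nitrogen under mild base, isolating the monoprotected ester; cleave with TFA in dichloromethane; couple to H-Lys(Boc)-Rink resin with DIC/HOBt; and remove Fmoc with piperidine before splitting. Cyclization is an unproven risk, but I am moderately confident that blocking it justifies two extra steps with an irreplaceable batch.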